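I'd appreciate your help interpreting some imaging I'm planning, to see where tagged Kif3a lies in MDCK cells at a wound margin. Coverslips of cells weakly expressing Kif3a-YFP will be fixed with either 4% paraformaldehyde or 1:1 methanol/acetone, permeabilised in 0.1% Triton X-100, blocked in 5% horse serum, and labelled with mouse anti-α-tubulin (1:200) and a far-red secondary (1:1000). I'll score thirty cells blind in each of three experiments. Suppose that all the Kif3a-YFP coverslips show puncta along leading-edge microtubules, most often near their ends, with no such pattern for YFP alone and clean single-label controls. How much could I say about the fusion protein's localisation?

Paraformaldehyde fixes proteins by cross-linking them, whereas methanol/acetone precipitates them and extracts lipids. Either can alter a protein's apparent distribution, but to create your pattern, two quite different chemistries would both have to place Kif3a-YFP near microtubule ends while leaving YFP alone unpatterned. That is unlikely. The puncta are also detected through YFP's own fluorescence, and your clean single-label controls exclude appreciable signal from the tubulin stain in that channel. Fixation and staining are therefore poor explanations for what you would see.

You could reasonably state that, in wound-edge MDCK cells, weakly expressed Kif3a-YFP localises to puncta along leading-edge microtubules, most often near their ends, and that this pattern depends on the Kif3a portion of the fusion. Ends facing the leading edge are likely to be plus ends, which fits the direction in which kinesin-2 moves. Report the proportion of cells showing the pattern and the fraction of puncta within a defined distance of an end, giving each fixative separately and treating the three experiments as your replicates.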